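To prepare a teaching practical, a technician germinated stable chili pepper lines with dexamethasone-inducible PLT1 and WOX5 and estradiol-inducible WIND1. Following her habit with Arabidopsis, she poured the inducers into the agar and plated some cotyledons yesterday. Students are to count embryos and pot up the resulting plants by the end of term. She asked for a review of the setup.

Deliver the dexamethasone from alginate beads soaked in medium containing 10 µM, placing one on each fresh cotyledon's upper face. Keep hormones and dexamethasone out of the agar. In comparable tomato lines, plate-wide dosing creates plentiful globular structures that stall, which would leave students nothing to pot. Beads give fewer embryos, but these can form plants. They also work in pepper with WIND1 co-induced by 1 µM estradiol, so retain that treatment. Grow cotyledonary embryos without inducer and allow eleven weeks overall. Yields are unmeasured, so count rooted plants in a rehearsal.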